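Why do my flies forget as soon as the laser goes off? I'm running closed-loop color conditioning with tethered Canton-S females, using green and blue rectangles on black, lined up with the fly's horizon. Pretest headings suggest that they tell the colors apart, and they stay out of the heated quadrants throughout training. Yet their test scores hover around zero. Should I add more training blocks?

Move the rectangles up first, centering them about 20° above the eye's equator. Against black, eye-level or lower patterns can produce almost no memory even when discrimination and heat avoidance look normal.

In a cylinder of radius R, put the edges of a 20°-high rectangle 0.176R and 0.577R above the eye. Level each head too, because upward pitch cancels that elevation roughly degree for degree in front.

The best angle may vary between rigs, so verify it in new flies using (safe time − punished time)/total time with the laser off.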